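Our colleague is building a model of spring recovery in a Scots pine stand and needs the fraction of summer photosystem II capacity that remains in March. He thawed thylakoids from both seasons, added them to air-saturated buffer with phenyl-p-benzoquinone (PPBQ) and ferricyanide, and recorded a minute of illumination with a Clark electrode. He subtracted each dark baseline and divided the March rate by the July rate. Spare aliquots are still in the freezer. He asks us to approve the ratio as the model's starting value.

The ratio should be remeasured in oxygen-free buffer before it goes into the model. Illuminated pine thylakoids consume oxygen, apparently around photosystem I, even with PPBQ and ferricyanide present. Cold acclimation strengthens this uptake. In air, a summer trace can turn downward after about half a minute, and a March trace can show net consumption despite working photosystem II. His dark subtraction misses a reaction that depends on light. The model would therefore start too low and exaggerate the spring recovery.

He should treat all the spare aliquots identically, as follows.

1. Fill the calibrated chamber with 0.5 mL of 50 mM HEPES-KOH (pH 7.5), 5 mM MgCl₂ and 100 mM sorbitol, containing 250 µM PPBQ and 500 µM ferricyanide, at 10–12 °C. Freeze-thawed membranes need no uncoupler.
2. Close the chamber and bubble nitrogen through a needle until the signal reads zero.
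3. Add thylakoids containing 50 µg of chlorophyll in darkness. The addition brings oxygen back, so keep bubbling until the signal is zero again, about 8–10 seconds.
4. Stop the gas, seal without bubbles and promptly illuminate for 60 seconds.
5. Fit an early linear window, since newly evolved oxygen can feed the uptake. Multiply the drift-corrected slope (nmol/mL/min) by the volume (mL) and by 60, then divide by the chlorophyll (µg), to obtain µmol O₂ per mg chlorophyll per hour.

He should report the 60-second yields too, and label both measures as net values. Because the evidence for purging rests on little replication, he should also run matched aliquots in air. Lower or reversed traces there would indicate oxygen-dependent interference in his own material.

March activity will probably still be well below July activity, because there is a real seasonal loss. The ratio of the purged rates is the better estimate of that loss to give the model.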